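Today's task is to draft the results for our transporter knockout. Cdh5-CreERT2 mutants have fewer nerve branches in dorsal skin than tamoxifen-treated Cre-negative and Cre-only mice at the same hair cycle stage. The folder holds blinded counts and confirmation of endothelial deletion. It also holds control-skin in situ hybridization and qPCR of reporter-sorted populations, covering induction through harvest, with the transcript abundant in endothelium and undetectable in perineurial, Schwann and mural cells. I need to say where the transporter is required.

Most people would compare branching across genotypes and call this an endothelial requirement. I should check whether anything prevents that here.

That reading fails when another recombined population also expresses the gene and loses it. In skin, my main worry would be perineurium, which makes VE-cadherin, recombines with Cdh5-CreERT2, and can influence nerve branching when it loses a receptor. In that case I could name only Cdh5-expressing cells until a more selective driver separated them.

Our transporter, however, is undetectable in perineurium throughout the experiment, and the same goes for Schwann and mural cells. The sort used the reporter, so those populations were actually examined, and the tissue staining agrees. Recombination there removes a gene they aren't using. I have no reason to request a Krt19-CreERT cross.

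I'll summarize branching per mouse, compare mutants with both control groups, and place the expression and deletion panels alongside. My sentence will be: "The transporter is required in endothelial cells for normal nerve branching in dorsal skin."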